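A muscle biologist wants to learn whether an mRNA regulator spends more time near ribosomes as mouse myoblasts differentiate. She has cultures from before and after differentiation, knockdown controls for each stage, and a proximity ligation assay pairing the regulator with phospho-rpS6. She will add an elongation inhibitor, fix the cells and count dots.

Begin with mild cycloheximide, 100 µg/ml for 15 minutes, and compare it with vehicle at each stage.

Vehicle counts combine background and specific signal, so V = B + S. Treatment scales that signal, giving T = B + rS. Hence r = (T − B)/(V − B), with B from knockdowns.

Stalling ribosomes does not force r to equal one, because partners can depart. Emetine or strong, prolonged cycloheximide can lower r while raising phospho-eIF2α, which marks initiation arrest. Since generality is uncertain, require r near one and baseline phospho-eIF2α on blots. Otherwise, treat more gently or use fixation alone.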